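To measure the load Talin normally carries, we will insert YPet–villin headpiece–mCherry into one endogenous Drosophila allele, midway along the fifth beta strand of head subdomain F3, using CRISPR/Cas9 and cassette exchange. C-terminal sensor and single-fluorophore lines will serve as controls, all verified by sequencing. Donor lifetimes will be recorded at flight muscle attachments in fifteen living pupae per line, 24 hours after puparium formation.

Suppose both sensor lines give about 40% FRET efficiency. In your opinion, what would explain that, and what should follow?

The most likely explanation is that the insertion has disabled the tagged Talin, leaving the sensor unloaded. Equal efficiencies would therefore say nothing about the load that normal Talin carries, and the internal line should be redesigned.

F3 is a compact, PTB-like domain that provides Talin's main integrin-binding site. Its fifth beta strand is part of the fold and pairs directly with the beta integrin tail. Inserting two fluorescent proteins and a linker, roughly 60 kDa altogether, midway along that strand will almost certainly destroy the binding site and probably the fold. Talin comes under tension when its head grips integrin while actin pulls on its rod. Without that grip, the headpiece stays closed and gives the same 40% as the C-terminal control.

The planned checks would miss this. Sequencing confirms the edit but cannot establish function, and the untagged allele can support normal development and carry the load. The tagged protein may even reach attachments through its rod interactions or by dimerising with normal Talin, so healthy pupae with fluorescent attachments offer little reassurance. Forces below the sensor's opening range of roughly 6–8 pN would also give 40%, but this construct cannot distinguish that from loss of function, however many pupae are imaged.

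Move the module into the flexible linker between head and rod, where it lies in the force path without interrupting a folded domain. Before imaging, confirm that the new allele works as the only source of Talin, either homozygous or over a null, with normal viability, localisation, muscle attachment and flight. Then repeat the lifetime comparison against the C-terminal control, using a donor-only line tagged at the new site. A lower efficiency in that functional internal sensor would be evidence of load.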